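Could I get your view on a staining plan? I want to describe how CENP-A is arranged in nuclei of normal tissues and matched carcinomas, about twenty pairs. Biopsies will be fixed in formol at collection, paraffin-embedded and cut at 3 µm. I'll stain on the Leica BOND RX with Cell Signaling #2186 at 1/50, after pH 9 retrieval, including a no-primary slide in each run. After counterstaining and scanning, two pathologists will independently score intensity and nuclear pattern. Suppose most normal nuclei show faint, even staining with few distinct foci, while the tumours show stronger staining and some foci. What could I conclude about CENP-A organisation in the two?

The step I would look at hardest is the formol. Besides preserving morphology, it crosslinks histones to DNA and neighbouring proteins, and CENP-A sits in compact chromatin within a dense centromeric protein assembly. Retrieval at pH 9 may expose it only partly, while the heat can itself disturb fine chromatin structure. Centromeric signal can therefore fade into a weak, even background. Your no-primary slide cannot reveal this, or nonspecific binding by the primary.

Your supposed result suggests that this effect is large. Normal cells keep CENP-A concentrated at centromeres, so their nuclei should show discrete dots. Tumours often overexpress it, which could lift some foci above the detection threshold without any change in arrangement. Differences in fixation time or penetration could add to the contrast.

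Sectioning at 3 µm also removes part of each nucleus, but a slice should still contain several centromeres or clusters. That would lower counts without making the staining even.

You could conclude that tumours stain more strongly under this protocol, consistent with more CENP-A, but not that it is diffuse in normal tissue and becomes focal in cancer. The missing normal foci most likely reflect a fixation and detection artefact. Before collecting all twenty pairs, split a few biopsies between formol and a less crosslinking fixative, such as alcohol-formalin-acetic acid, with frozen sections as a reference. Check with a centromere marker such as CENP-B, use a light counterstain and high magnification, and score organisation only once normal nuclei reliably show crisp foci.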